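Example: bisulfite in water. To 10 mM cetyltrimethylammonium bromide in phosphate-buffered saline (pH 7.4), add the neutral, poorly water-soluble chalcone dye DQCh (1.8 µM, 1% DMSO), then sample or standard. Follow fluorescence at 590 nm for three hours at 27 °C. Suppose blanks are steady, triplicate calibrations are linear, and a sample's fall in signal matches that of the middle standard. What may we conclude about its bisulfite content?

Bisulfite adds to the chalcone's carbon–carbon double bond, interrupting the conjugation responsible for its emission. At a fixed reaction time, a larger fall at 590 nm therefore indicates more bisulfite. The surfactant helps by dissolving the dye in micelles whose positive surfaces also attract the anionic reactant.

A poorly soluble dye watched for three hours could also lose signal by precipitating, sticking to the cuvette or bleaching. Is that plausible here? At 10 mM, the surfactant is at least ten times its critical micelle concentration. With roughly a hundred molecules per micelle, that gives on the order of 100 µM micelles for only 1.8 µM dye, which is ample capacity. More directly, any such loss would appear in the blanks, which share the dye, DMSO, temperature and illumination. They are steady, so these processes do not explain the fall.

The linear triplicate calibrations show that the response is reproducible and is not saturated, and a match to the middle standard requires no extrapolation. At pH 7.4, bisulfite and sulfite interconvert rapidly in samples and standards alike, so the result covers both forms, expressed as bisulfite.

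We may conclude that the sample's assay mixture contains about the same bisulfite concentration as the middle standard's, within the precision of the calibration. Multiply that final concentration by the sample's dilution factor to obtain the content of the original water.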